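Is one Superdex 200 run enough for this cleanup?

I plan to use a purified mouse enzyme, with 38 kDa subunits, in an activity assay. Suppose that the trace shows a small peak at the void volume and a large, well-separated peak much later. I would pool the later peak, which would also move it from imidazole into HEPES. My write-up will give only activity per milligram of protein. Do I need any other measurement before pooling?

No, your plan is fine. These columns cause trouble when people turn an elution volume into a subunit count. Unreduced E. coli DE3 FabG, for instance, seems to be a tetramer but is mostly a disulfide-dependent hexamer. You are reporting activity per milligram, which needs no such count, and the column removes void-volume aggregates and exchanges buffer whichever oligomer you have. Equilibrate in your HEPES buffer, load a small volume and collect fractions. Leave out the void peak, pool the main one, measure its protein concentration and run your assay.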